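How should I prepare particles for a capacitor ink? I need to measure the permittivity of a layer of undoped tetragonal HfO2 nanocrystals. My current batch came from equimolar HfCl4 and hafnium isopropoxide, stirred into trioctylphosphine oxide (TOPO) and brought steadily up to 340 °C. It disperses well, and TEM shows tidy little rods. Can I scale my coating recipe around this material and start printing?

In TOPO, heating history decides hafnia's phase, and gradual heating gives monoclinic rods. Your capacitors would probably measure the wrong phase. Remake the batch by heating 10 g of degassed TOPO alone to 340 °C under argon. Tip in 2 mmol of each precursor, premixed dry, all at once, with vigorous stirring and an argon counterflow. Use a hood and shield. This gives tetragonal dots, and adding at 390 °C gives slightly smaller ones. Confirm the phase by diffraction before printing and again afterward, since its survival through processing is untested.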